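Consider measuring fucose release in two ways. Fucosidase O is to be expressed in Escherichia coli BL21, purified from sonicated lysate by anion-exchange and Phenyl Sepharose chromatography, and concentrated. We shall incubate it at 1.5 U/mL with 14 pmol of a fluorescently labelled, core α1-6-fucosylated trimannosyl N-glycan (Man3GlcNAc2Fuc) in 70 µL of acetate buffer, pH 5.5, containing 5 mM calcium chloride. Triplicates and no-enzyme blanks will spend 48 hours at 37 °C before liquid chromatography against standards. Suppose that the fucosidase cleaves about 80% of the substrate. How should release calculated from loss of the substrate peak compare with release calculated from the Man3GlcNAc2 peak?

Each cleavage removes one fucose and turns one labelled substrate molecule into one labelled Man3GlcNAc2. The label stays on the glycan, so the two species should give nearly the same fluorescence per mole, and the standards allow for any small difference. The calculations should therefore agree unless something else consumes either glycan.

With a 48-hour incubation, it is reasonable to wonder about glycosidases carried over from the lysate, which the no-enzyme blanks would not reveal. Further trimming would make substrate loss overstate fucose release, or make the product peak understate it. But a contaminant would need a bond that it could attack. This glycan ends in α-linked mannoses and the core fucose, so it offers nothing to E. coli's β-galactosidase or its exo-acting N-acetylglucosaminidase. Trimming would require an α-mannosidase active on N-glycans or an endoglycosidase that cuts the chitobiose core, and BL21 is not expected to supply meaningful amounts of either, even before two chromatography steps. Carryover is therefore not a realistic source of disagreement. The glycosidic bonds are also stable at pH 5.5 and 37 °C over this period.

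Of the original 14 pmol, about 2.8 pmol should remain as substrate and about 11.2 pmol should appear as Man3GlcNAc2. The two methods should agree within ordinary measurement error, each giving about 80% release, or roughly 11 pmol of fucose.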